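Things we label inactive often keep enough activity to change a result. Take a chloride channel with two gates, one fast and one slow. People study the fast gate in a mutant whose slow gate supposedly stays open. In fact it still shuts frequently, and those closures make the fast gate seem less often open than it is.

Or take bacteria carrying a jumping gene, with its hyperactive enzyme held under repression. The culture can dwindle away regardless, probably because stray enzyme wrecks the plasmid or essential genes. The mechanisms differ, but each label promises more than it delivers.

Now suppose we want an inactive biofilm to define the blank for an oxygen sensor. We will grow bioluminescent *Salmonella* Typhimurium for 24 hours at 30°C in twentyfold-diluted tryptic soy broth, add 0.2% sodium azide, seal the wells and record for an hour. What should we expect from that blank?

Notice that we are defining zero by a treatment. If the treatment leaves anything running, our baseline can sit too high. Azide is our version of the mutation or the repressor, and metabolism is our gate that keeps moving.

So expect active cells. Whether they still consume much oxygen needs checking against cell-free wells, but whatever they consume would be subtracted from every sample, making respiration look too low.

No analogy gives you the dose. It happens that extinguishing these biofilms' light takes about 6% (w/v) for two hours, thirty times our plan, possibly because of biofilm tolerance. Run 0.5–10%, read luminescence every quarter hour, and take the lowest concentration that stays at background. Azide can kill you, so weigh it in the hood, away from acid. Biomass holds at 6%. To check that your arrest is reversible, use a dispersing compound that needs active cells: it should fail under azide and work after washout.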